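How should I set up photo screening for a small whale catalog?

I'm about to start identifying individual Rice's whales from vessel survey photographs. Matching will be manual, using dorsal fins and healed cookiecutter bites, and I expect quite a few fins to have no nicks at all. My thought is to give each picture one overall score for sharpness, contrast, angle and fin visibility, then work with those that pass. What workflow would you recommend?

Those fins without nicks are the important detail. Such whales are often identified mainly by depressed bite scars, which can stand out in oblique views. A single score that penalizes angle would remove pictures that could identify them. Try this instead.

1. Look at the marks before rejecting anything. This matters most. Retain any picture with a legible fin or body feature, regardless of angle or distance. Omit those too remote, blurry or incomplete to show detail.

2. Give every picture an image grade. Add focus (excellent 1, moderate 4, poor 9) to contrast (ideal 1, reasonable 3, poor 9).

3. Where the fin appears, give a second grade. Take the first sum and add angle (perpendicular 1, slight 2, oblique 9) and fin visibility (complete 1, obstructed 8). On either scale, 12 or above is poor. A perfect oblique shot gets 2 as an image and 12 for the fin, and neither number directly measures scar legibility.

4. File each whale's best views, covering both sides and several angles. For matches on fin outline alone, stick to complete broadside or slightly angled fins, since oblique ones are foreshortened.

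5. Confirm a match only when two examiners agree and one feature is conspicuous. With a non-distinctive fin, also require multiple body marks.

6. If you later estimate abundance, exclude low-quality images or correct for quality, because they can cause matching errors.

Should you shoot obliquely on purpose? Shading might reveal the hollows, or the good oblique shots might just be nearer or better lit. To find out, take unscreened pictures and pair broadside and oblique views of the same scars from the same surfacing, with similar distance and focus. Shuffle them and have two people unaware of the hypothesis score readability. If oblique views win, seek them. If they tie, simply keep them. If they lose, aim for broadside and use oblique frames to fill gaps.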